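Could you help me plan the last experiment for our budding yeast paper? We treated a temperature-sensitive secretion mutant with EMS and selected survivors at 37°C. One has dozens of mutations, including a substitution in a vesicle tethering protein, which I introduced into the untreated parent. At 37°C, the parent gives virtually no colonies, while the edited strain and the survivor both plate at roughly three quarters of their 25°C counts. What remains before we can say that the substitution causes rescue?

The standard test is to rebuild the change in the parent and assay it at the selection temperature, and its weakness is that it can miss a real suppressor. When a survivor depends on help from other mutations, the rebuilt strain may stay below the survival threshold, and rescue may emerge only half a degree or so cooler.

Your rebuilt strain already plates as well as the survivor at 37°C. It evidently needs none of those other mutations, so finish with the standard test.

First, obtain another independent edited line to exclude an accident of transformation. Revert the substitution in the survivor to test whether it is necessary there, and introduce it into wild type to measure any cost.

Next, plate replicate cultures of these strains with the parent and survivor. Divide each 37°C count by its 25°C count, and compare the strains. Measure secretion directly if you can.

If the independent line agrees, state that the substitution is sufficient for rescue at 37°C. That claim requires no intermediate temperatures.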